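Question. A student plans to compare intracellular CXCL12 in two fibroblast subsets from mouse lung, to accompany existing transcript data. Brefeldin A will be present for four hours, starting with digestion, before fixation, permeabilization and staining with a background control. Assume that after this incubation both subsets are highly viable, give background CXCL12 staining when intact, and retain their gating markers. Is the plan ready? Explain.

Model answer. Loss of chemokine by secretion during digestion is the obvious worry, but brefeldin A is present from the start.

A subtler issue is that a whole-cell signal is being interpreted as internal. Whenever a method also registers material attached outside, it overstates the contents. Thus CD34-low melanoma fibroblasts can pass for strong CXCL12 producers although most of their staining is on the surface.

For this to happen, there must be an external pool that the antibody detects. Here, intact cells of both subsets stain at background under the same conditions. Surface protein therefore contributes negligibly, and total signal can be read as internal. The student should proceed as planned, comparing background-subtracted medians and interpreting them beside the transcript data already available.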